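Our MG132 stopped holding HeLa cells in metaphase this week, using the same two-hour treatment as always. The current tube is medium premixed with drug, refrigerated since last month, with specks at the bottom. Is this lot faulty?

The lot is probably fine, and the month-old premix is the likely culprit. MG132 is poorly soluble in water and doesn't keep well in medium, so the specks are probably precipitated drug. They could also be serum precipitate or contamination, but either way, discard the tube, since warming or filtering won't restore a known dose.

For the next run:

1. Thaw a DMSO stock or dissolve fresh powder at 10 mM in dry DMSO, and check that it is completely clear. Store single-use aliquots at -20 °C for about a month, or at -80 °C for longer.
2. Dilute to your usual dose, typically 10 to 20 µM, just before use. Add the stock to medium at 37 °C and mix immediately, because cold medium encourages precipitation.
3. Treat for two hours alongside a matched DMSO control. Use the same lot if you can, and add a well with another lot if a neighbour has some.
4. Score metaphases and anaphases, live or after DNA staining. With active drug, aligned plates accumulate and anaphases all but disappear. Change solutions gently, as arrested HeLa cells detach easily.

If the fresh dilution works, you have your answer. If it fails while the other lot works, suspect the DMSO stock first, since moisture and repeated thawing can spoil it. Only contact the supplier if freshly dissolved powder also fails.

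If both lots fail, look at the cells. Very few mitotic cells in either the treated or control wells points to an overgrown or unhealthy culture, so replate at 50 to 70% confluence or thaw a new vial. If cells are still passing through anaphase, recheck the dilution and blot for accumulated ubiquitin conjugates to see whether the proteasome is inhibited. Bortezomib at around 1 µM is a good substitute if you need one quickly.

It is also worth rechecking any recent experiments that used this tube, as its potency may have been fading before it failed outright.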